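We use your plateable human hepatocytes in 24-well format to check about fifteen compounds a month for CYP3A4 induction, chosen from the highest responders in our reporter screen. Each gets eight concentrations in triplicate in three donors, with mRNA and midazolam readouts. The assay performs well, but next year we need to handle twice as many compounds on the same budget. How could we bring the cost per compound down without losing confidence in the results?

I'd move to 96-well plates and reserve the full three-donor study for compounds that need it. You currently use 72 wells per compound before controls. At roughly 50,000 to 60,000 cells per well instead of 350,000 to 400,000, the same design takes about a sixth of the cells. Check that your lots are qualified for 96-well use, and batch compounds to use whole vials, or the saving disappears as leftover suspension.

Next, test everything in one consistently responsive donor, using six concentrations in triplicate. Take only progressing compounds and borderline results into the other two. If a third go forward, thirty compounds need 900 small wells a month, against 1,080 large ones now. The risk is missing a donor-specific response, so confirm negatives before relying on them for candidate selection. Regulatory work still needs at least three donors.

Make mRNA the routine readout, ideally by direct lysis and duplex RT-qPCR, since analysis will become a larger share of the cost. Keep midazolam for the confirmation stage, where it helps reveal inhibition alongside induction. You can also incubate with it routinely, freeze the supernatants, and only pay for LC-MS when needed.

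Before switching, run eight to ten compounds you already have data for, including weak inducers and negatives, and compare the calls, EC50 and Emax. Keep vehicle, 10 µM rifampicin and a viability check on every plate. Uneven seeding and evaporation are the usual difficulties, so gently remix the cells often and fill the outer wells with buffer. If 96-well proves too variable, 48-well plates with the same tiering should still meet your budget.

I'd also reconsider sending only the highest reporter responders. They are the likeliest to confirm what you already know, so one or two per chemical series may do. Giving those slots to moderate responders and negatives you hope to advance would tell you more for the same money.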